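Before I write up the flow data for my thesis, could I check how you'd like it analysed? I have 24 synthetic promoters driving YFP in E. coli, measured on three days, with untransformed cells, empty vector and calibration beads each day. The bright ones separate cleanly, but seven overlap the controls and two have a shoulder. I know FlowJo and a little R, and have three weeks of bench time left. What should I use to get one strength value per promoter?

Use the median YFP fluorescence per sample, converted to bead units and background subtracted, then average across the three days.

In FlowJo, apply consistent scatter and singlet gates and export the medians, without gating on YFP-positive cells, which inflates weak promoters. In R, fit each day's bead peaks to their assigned values, convert the medians, and subtract that day's empty vector. Untransformed cells show whether the vector itself adds background. Report the mean and SD with all three points visible, treating days as your replicates.

The seven dim promoters may still be measurable, since overlapping histograms can have reproducibly different medians. However, an insert can shift the background, so empty vector may not be their zero, especially if it reads above untransformed cells. Give each a matched baseline by inactivating its minus 10 element (A to T at minus 11 for sigma 70), and subtract that instead. A reproducible drop shows activity. Without that control, report anything within about three SDs of the empty-vector medians, or lower, as unresolved. Keep negative values when averaging.

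For the two shoulders, plot YFP against scatter to check for doublets or filaments. If they persist, restreak, sequence and rerun three colonies each. Where a shoulder is reproducible, keep the median but show the histogram and the fraction of cells in it.

I'd start the mutants now, then spend one bench week on those two and the dim seven beside their mutants, with several empty-vector cultures, beads, and higher detector gain if the controls sit near the electronic noise.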